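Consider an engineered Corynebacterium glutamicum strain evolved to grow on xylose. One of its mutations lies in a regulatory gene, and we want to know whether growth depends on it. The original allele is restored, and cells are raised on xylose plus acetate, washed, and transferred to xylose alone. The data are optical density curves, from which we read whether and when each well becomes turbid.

Suppose a new mutation can restore xylose use. If its carriers start at a ratio r₀ to ordinary revertants and have a growth rate advantage Δμ, then after preculture time T their ratio is

r = r₀ exp(ΔμT).

Washing leaves r unchanged. For small r, an inoculum of N cells carries about Nr suppressors. Growing at rate μ, they reach a detectable number D at

t = ln[D/(Nr₀)]/μ − ΔμT/μ.

Thus a thousandfold enrichment brings growth forward by about ten doublings, even though true revertants never divide. A necessary allele can look dispensable.

The strongest remedy is to bring Δμ toward zero by replacing the preculture's xylose with something feeding the same part of metabolism by another route, perhaps gluconate. The algebra cannot guarantee a neutral substitute, so compare media for minimal escape, growth of both strains and an intact parental phenotype.

Reduce T by limiting passages. Because r₀ varies by chance, use about eight separately founded precultures and plot each for at least five days, with parental and viability controls. Sequence the whole gene wherever growth appears, then retest and sequence genomes if it is unchanged.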